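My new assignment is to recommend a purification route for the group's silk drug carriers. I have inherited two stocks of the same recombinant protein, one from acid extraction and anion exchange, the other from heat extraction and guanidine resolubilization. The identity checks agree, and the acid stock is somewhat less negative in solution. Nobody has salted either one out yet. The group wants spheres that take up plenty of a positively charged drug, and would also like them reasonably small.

My first instinct is to favor the heat stock for its charge, but that number describes dissolved protein. Assembly changes which residues face outward. Acid silk with no guanidine exposure can end up as spheres roughly twice as negative, holding perhaps two-thirds more doxorubicin. I could discard the better carrier by deciding now, so I need particles in hand.

Before using the stocks, I will compare their circular dichroism at about 1 mg/ml each. Unequal dilution would create its own difference in disorder, and finished spheres could mask a real one. More beta-sheet in the acid stock would hint at altered packing, although I could not exclude nonprotein contaminants.

Next I will make both batches together, using one part silk to ten parts 2 M potassium phosphate at pH 8. I want their zeta potentials in 10 mM NaCl and their surfaces under the electron microscope. Whichever is more negative and porous becomes my provisional favorite.

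The deciding test is an overnight incubation of 1 mg of spheres in 1 ml of aqueous drug at 25 µg/ml. I will subtract the supernatant concentration from the initial one, multiply by volume, and divide by sphere mass. A neutral compound gets identical treatment. If only the cation gains, surface area alone is an unlikely explanation. I cannot skip this test, because the expected advantage is tentative and hydrophobic binding probably plays a part.

That leaves size, since acid-route spheres may be around half again as large. I can lower the silk concentration, without expecting that to equalize charge. For small, smooth spheres, I can also precipitate with 20% ammonium sulfate, dissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. I would then remeasure charge and loading, since I do not know whether any advantage survives. If the untreated acid stock loads best at an acceptable size, I will recommend it unchanged and test release next.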